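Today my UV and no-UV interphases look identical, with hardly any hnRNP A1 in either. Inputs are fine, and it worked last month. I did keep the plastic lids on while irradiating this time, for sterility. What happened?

It was almost certainly the lids. Polystyrene looks clear but blocks essentially all 254 nm light, so your UV plates were effectively a second no-UV control. Without crosslinks to RNA, hnRNP A1 goes into the organic phase, leaving normal inputs and two nearly empty interphase lanes.

Repeat with the lids off. Rinse the cells with cold PBS, aspirate thoroughly because residual medium absorbs UV, and irradiate straight away at last month's dose (typically 150 to 400 mJ/cm² for adherent cells). Keep the plates at the same distance from the bulbs as before and lyse immediately. Sterility doesn't matter when the cells are going straight into TRIzol. If you ever need to keep them covered, use a UV-grade quartz cover, since a longer exposure through the plastic won't compensate.

The crosslinker wouldn't have warned you, because its sensor measures the light in the chamber rather than what reaches the cells. Today's lysates can't be rescued by irradiating them now, as the complexes have already been denatured, but they are still usable as inputs or no-UV controls.

Before committing a big experiment, run one plate with the lid off, one with it on and one without UV, and blot the interphases for hnRNP A1. Signal in only the uncovered sample settles it. If you have any of last month's UV sample left, load it alongside as a positive control.

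Should the uncovered plate fail too, check that all the bulbs light and that nobody has swapped in 312 or 365 nm tubes, which can happen with a shared machine. You can also measure the RNA recovered from the first aqueous phase, which should drop clearly after UV as crosslinked RNA moves to the interphase. No drop points to the irradiation, while a good drop without hnRNP A1 points to the recovery steps, where I'd try fresh RNase first.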